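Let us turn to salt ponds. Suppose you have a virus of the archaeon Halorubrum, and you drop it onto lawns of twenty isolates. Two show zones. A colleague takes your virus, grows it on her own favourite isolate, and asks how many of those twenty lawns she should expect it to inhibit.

You want to say two. But viruses can carry marks from the cell that built them, with DNA methylation the usual suspect. In bacterial phages, changing that cell can turn a tenth of a panel into over two thirds. That can happen despite unchanged genomes, caesium chloride purification and hosts whose restriction-modification annotations agree. We cannot assume the same size in archaea, so tell her that two is a weak guide. Have her grow it on both isolates, equalise the titres, and spot the stocks side by side in triplicate.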